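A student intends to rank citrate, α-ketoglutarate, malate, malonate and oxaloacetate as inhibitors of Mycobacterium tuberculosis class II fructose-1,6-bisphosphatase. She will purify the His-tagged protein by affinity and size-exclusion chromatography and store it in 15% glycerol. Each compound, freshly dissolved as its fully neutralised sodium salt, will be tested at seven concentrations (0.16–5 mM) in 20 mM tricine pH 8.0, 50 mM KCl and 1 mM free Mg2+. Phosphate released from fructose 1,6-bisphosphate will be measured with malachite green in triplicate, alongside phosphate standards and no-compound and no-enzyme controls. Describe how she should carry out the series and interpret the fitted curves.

Let's first ask whether 5 mM compound could move the pH. Tricine at pH 8.0 provides roughly 8 mM base and 12 mM acid, while fully neutralised carboxylates exchange almost no protons there. Any shift is too small to mimic inhibition.

Next we count magnesium. Citrate at 5 mM binds roughly 4 mM when 1 mm remains free, and the others bind much less. That would starve the enzyme at 1 mM total, but she specifies 1 mM free, so we simply calculate the total needed for each well.

Oxaloacetate decarboxylates over roughly hours, so fresh solutions and reactions of around ten minutes should lose little.

We can therefore run the series as planned, in twofold steps, with fixed substrate near its Km and conversion below about 10%. We subtract no-enzyme blanks, convert to phosphate using standards that include a top-dose compound check, and normalise to no-compound rates. The fitted IC50 values then rank real inhibition under these conditions, with the lowest being most potent. Curves that never reach half inhibition are reported as IC50 above 5 mM, and assigning a Ki or mechanism requires varying the substrate.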